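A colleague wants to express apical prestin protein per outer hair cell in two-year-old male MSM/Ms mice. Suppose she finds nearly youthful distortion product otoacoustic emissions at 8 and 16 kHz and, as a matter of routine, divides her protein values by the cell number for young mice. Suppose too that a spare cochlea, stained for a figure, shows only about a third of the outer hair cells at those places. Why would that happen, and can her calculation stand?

Her denominator rests on emissions, which sum activity over a stretch of cochlea and cannot establish local survival. In these mice, amplitudes can remain nearly youthful despite the loss of roughly half to three quarters of the cells. The reason is unknown. The survivors may suffice, or better-preserved cells nearer the base may supply the signal.

Dividing by the young number therefore understates prestin per cell. She should count outer hair cells across the harvested region in the opposite ears or in matched old mice, and recalculate with those numbers.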